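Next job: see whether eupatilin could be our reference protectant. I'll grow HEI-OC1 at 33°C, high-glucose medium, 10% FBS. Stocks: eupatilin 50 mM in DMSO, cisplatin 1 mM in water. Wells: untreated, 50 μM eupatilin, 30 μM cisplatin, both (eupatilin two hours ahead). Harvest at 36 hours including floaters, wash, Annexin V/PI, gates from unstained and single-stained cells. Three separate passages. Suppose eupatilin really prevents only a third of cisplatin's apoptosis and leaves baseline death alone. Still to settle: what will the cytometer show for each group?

Let's follow a cell through the experiment. It is dividing at 33°C when eupatilin arrives with 0.1% DMSO. Two hours later cisplatin starts entering, DNA adducts accumulate, and over the next day the cell may commit to apoptosis. It first exposes phosphatidylserine and later becomes permeable to PI. By 36 hours some early casualties will have detached and turned double positive, so counting only early apoptosis could distort protection. Because we keep floaters and can sum both Annexin-positive quadrants, we should lose mainly the minority that have fragmented completely.

Does the cotreated cell meet the same cisplatin? DMSO can bind platinum and imitate protection, which is serious when cisplatin is stored in neat DMSO. Here they meet only in medium, with DMSO diluted a thousandfold amid abundant chloride, amino acids and serum, so a loss large enough to rival our effect is unlikely. Matching 0.1% DMSO across wells covers it.

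At harvest, the cell may still contain some flavone, which could in principle add fluorescence. However, eupatilin absorbs mainly in the ultraviolet and should be poorly excited at 488 nm. After washing, it is unlikely to push a live cell across the Annexin gate.

We should therefore see partial protection. As rough illustrations, untreated and eupatilin-only samples will both be about 95% double negative and 5% Annexin positive. Cisplatin might raise the Annexin-positive total to 35%, split between PI-negative and PI-positive cells. The combination would then read about 25%, because eupatilin removes a third of the 30-point excess, and live cells would recover from about 65% to 75%. PI-only events should be few throughout. The absolute cisplatin kill may differ, but the combination should sit about two thirds of the way from baseline to cisplatin alone, making eupatilin a modest reference protectant.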